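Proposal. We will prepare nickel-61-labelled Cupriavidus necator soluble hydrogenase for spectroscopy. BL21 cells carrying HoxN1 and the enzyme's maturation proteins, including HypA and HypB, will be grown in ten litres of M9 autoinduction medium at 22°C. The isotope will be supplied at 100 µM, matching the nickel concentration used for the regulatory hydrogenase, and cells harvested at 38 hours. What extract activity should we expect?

Review. The metal concentration is inherited from a related protein made by a different procedure. Kinship between products is weak assurance that their cultures respond alike, and an amount that helps one may hinder the other.

The source here is an IPTG-induced system that can indeed gain activity up to 100 µM, even with a permease. The soluble enzyme in M9 autoinduction can be fully supplied at 1 µM, and in a HoxN1 strain, 25–100 µM can cut activity substantially and hold back growth. I would thus expect less than the 4–7 U/mg of a good extract. You might spend a hundred times the necessary isotope to obtain a poorer sample. Laboratories have not reached consistent results, and the cause is unknown, so this needs confirming in your hands.

Please add a small pilot with ordinary NiCl2 at 0, 0.3, 1, 5, 25, 100 and 500 µM, in triplicate, using the production strain, medium and harvest time. Report growth and specific activity, and order isotope for the lowest concentration that gives maximal activity. If that is near 1 µM, verify enrichment in one small labelled culture, because stray unlabelled nickel counts for more at low doses, and then grow the ten litres at that concentration.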